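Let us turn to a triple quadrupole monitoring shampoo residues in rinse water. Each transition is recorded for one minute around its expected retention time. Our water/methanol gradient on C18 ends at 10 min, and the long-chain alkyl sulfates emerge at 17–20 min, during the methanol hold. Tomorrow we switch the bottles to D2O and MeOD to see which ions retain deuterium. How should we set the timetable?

Open those late windows at 8 min, two minutes before the gradient ends, and keep them open past 20 min. In deuterated eluents, surfactants with a polar head and long apolar tail can leave the hold up to about ten minutes early, so the old timetable could record only baseline. Look first at 10–13 min for sharper, crowded peaks, but remember that some compounds stay put. The evidence comes from one column type and the mechanism is unsettled, so inject a late surfactant standard in both eluents before you tighten anything.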